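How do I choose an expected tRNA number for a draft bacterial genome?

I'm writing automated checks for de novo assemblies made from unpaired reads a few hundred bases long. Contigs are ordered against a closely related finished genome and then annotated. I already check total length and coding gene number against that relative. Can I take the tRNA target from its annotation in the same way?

No, that target can be about twice what a good draft contains. Calculate this instead:

Expected count ≈ reference total − all tRNAs in rRNA operons − all tRNAs in repetitive tandem arrays about a read long or longer.

Count each gene once, and keep no representative copies. These loci break contigs and commonly disappear altogether, so removing only duplicates still overshoots. Greater depth doesn't recover them, and normal total length doesn't show they are present.

The estimate is approximate because a few survive. Centre your final window on the median of several trusted, identically processed assemblies.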